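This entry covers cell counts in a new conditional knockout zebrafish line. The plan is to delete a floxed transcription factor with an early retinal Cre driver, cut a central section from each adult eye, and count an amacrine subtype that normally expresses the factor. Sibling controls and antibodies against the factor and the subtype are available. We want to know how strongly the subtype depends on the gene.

Cre can delete a gene completely in one region and partly in another. In floxed Nfia mice, Rx-cre clears NFIA from large parts of nasal retina but leaves positive cells elsewhere, including the remaining AII amacrine cells. That pattern comes from one mouse colony and may not apply to fish, so check this line before choosing a plane.

1. Mark the nasal side at dissection, so that every field has a known position.
2. Co-stain wholemounts for the factor and the subtype marker. Cells that retain the protein cannot show that the subtype develops without it.
3. Divide knockout double-positive density by sibling density in nasal, dorsal and ventral fields. Matching regions allows for normal density gradients.
4. If dorsal and ventral ratios are higher, central dorsoventral sections miss your best-deleted tissue. First try separate nasal counts against position-matched controls, keeping pooled counts to see whether this helps. Select fields by protein loss, since selecting by cell loss builds in the answer.
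5. If deletion is uniform, all regions are equally informative. Pick one plane and use it for every fish.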